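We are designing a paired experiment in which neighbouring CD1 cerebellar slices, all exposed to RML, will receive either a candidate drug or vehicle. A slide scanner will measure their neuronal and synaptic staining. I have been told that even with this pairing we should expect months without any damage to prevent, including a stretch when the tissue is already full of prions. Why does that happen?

Begin with growth: load multiplies by about 10^(t/12) over t days, much as in living mice, until it plateaus near day 77. Marker loss becomes detectable around day 140, about nine weeks later. That growth rate, followed by delayed degeneration, is the best guess at the cause. Measurable protection cannot exceed the infection's damage unless the drug has other effects, so pairing cannot reveal rescue before loss. Pilot infected, age-matched uninfected and anti-prion-treated slices on days 84, 112, 140 and 168, then try your pairs at days 140–168 if loss and rescue appear.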